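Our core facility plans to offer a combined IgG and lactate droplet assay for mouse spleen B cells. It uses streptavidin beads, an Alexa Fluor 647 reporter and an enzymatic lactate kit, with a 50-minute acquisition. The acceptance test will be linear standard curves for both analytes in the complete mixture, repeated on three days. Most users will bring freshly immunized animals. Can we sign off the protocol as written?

Your acceptance test omits one ingredient of every real sample, the cell. Compatibility in buffer says little about reactions that need living material and a reagent together, so a method can pass each standard and still fail in the compartments that matter.

This one does. Given the lactate kit, roughly 10–60% of B cells, depending on immunization and timing, deplete their droplets' Alexa Fluor 647 signal, probably by oxidation. Users would receive unreliable IgG rates for those cells or, after filtering, a population short of high lactate producers.

Before signing, run the most activated cells you expect with and without kit, following whole-droplet intensity every ten minutes. Set a limit for percentage loss at the median plus three standard deviations of occupied, kit-free droplets. For diagnosis only, repeat the complete mixture with 10 mM N-acetylcysteine, as a 30-minute pretreatment and in the droplets, which should return fading to baseline. Then make loss scoring precede every secretion calculation. Each report should state the fraction over the limit, label its IgG unmeasurable, and use kit-free population values when that fraction is large.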